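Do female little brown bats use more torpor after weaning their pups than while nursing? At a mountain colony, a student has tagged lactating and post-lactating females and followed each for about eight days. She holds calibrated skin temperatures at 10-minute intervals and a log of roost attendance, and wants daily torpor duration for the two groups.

Write the threshold as C = W − m, where W is the individual's warm skin temperature and m allows for ordinary fluctuation. Every degree by which W is underestimated lowers C by a degree, so more torpor escapes detection.

Now suppose a fraction f of the readings is warm. When f is small, the mode usually falls within torpor. Taking W just before emergence seems to solve this, because the bat is about to fly. Yet at cool sites some bats never register warm skin before leaving. Post-lactating females are especially prone to low anchors, so either choice could erase the difference being sought.

Sort the readings instead. The warm ones occupy the top fraction f, whenever they occurred. The 80th percentile lies among them if 1 − f is less than 0.8, meaning that f exceeds about 0.2. With a 3°C margin, this gives:

C = 80th percentile − 3°C.

Compute it once per female from her entire valid record, because f can be zero on a given day. If the percentile is 36°C, C is 33°C.

The derivation depends on f, so inspect every trace with W and C overlaid, and compare C between groups. If C is in the twenties or lengthy cold periods pass as normal, the anchor has failed. Retain that female, but label her durations as lower bounds. If f is zero throughout, no percentile works.

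Next, mark bouts wherever two or more successive readings lie under C. Add their minutes from the last return until the following emergence, or over the calendar day if she never leaves. Omit days with over 60 minutes missing.

Neither 80 nor 3 follows from physiology, and neither is validated. Test the group difference by raising the percentile, varying m and omitting failed records. Compare daily minima as well, since they are independent of C.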